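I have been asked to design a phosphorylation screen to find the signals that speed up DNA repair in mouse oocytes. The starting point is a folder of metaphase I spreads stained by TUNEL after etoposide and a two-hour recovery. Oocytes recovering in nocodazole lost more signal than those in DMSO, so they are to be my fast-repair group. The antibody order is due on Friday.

The whole screen rests on that group label, and it may be backwards. Microtubules bring CIP2A–MDC1–TOPBP1 from the poles to the chromosomes to promote repair, so removing them is unlikely to help. Damaged bivalents also become disorganised when they recover without a spindle, which probably hides breaks from the TUNEL enzyme. I could end up cataloguing markers of persistent damage as repair signals.

Would the controls have warned us? No, because nocodazole alone preserves structure, and freshly damaged chromosomes still label in it. I need to examine the oocytes that actually recovered in the drug.

Today I will count cruciform bivalents in those images. Next I will run comets, where lysis makes enzyme access irrelevant, on undamaged, freshly damaged and recovered cells with and without nocodazole. For each replicate I want (recovered − undamaged)/(freshly damaged − undamaged) from both assays. The chromosome-to-pole ratio of phosphorylated MDC1 will check recruitment.

The screening order can wait. For now I will call the drop probable under-labelling, although these images cannot prove that repair is worse either.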